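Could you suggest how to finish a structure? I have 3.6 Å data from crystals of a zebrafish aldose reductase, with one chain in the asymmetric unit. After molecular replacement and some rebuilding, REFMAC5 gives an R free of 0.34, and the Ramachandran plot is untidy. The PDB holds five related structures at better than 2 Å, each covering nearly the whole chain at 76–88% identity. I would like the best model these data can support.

Put MAKE HYDROGEN NO in every script first. Riding hydrogens look free because they add no parameters, but in REFMAC5 at worse than 3 Å they usually raise R free by about half a percentage point. The reason is unknown. Keep automatic X-ray weighting too, since a small fixed weight usually does slightly worse.

Then work through these steps.

1. All five relatives meet the minimum of 75% coverage and identity, although those above 85% identity are preferable. Rank them by global plus local r.m.s.d. to your model, lowest first, and generate restraints with ProSMART.
2. Run 40 cycles with those restraints and no jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
3. Give the output 20 more cycles with the external restraints removed and jelly-body restraints at sigma 0.01. Being pulled towards the homologue and then relaxed into the data tends to work better than having both restraints at once.
4. Do this with the closest one, two and three homologues, the most different one, two and three, and all five. Also try backbone hydrogen-bond restraints alone and jelly-body restraints alone.
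5. Keep the run with the lowest Q = R free + c × (best MolProbity percentile − this run's percentile). Here c is the range of R free across runs divided by the range of percentiles, or zero if the percentiles are identical.

You can hope for an R free around 0.31–0.32, though picking a winner makes that figure slightly optimistic. Confirm that the Ramachandran statistics improve, and rebuild where difference maps call for it. If progress stops, repeat molecular replacement with another conformation.

The hydrogen advice concerns R free rather than clashscore and rests on version 5.8.0107. If you have clashes or a newer version, compare runs with and without hydrogens.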